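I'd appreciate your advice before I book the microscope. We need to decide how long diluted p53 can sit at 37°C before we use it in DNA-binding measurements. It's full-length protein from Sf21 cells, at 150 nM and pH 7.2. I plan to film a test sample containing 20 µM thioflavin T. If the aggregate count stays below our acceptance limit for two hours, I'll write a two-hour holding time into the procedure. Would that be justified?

No, that test could approve a holding time your working samples cannot meet. They will wait without dye, whereas the test sample contains a ThT dose that reduces the aggregation detected with this p53. Its count could stay under the limit after theirs had passed it.

Film fresh dilutions with 1 µM ThT, which detects individual aggregates at 150 nM protein without significantly altering how they form. Count against a dye-only blank, find when replicate runs first reach your limit, and set the holding time safely short of that point.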